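The serial reaction time task is meant to measure learning, by how much people slow down when a practised sequence of cues is replaced. They begin adjusting within a few repetitions, however, so an average over the whole replacement block probably understates the initial disruption. Any summary can shrink an effect by blending it with a contrary one.

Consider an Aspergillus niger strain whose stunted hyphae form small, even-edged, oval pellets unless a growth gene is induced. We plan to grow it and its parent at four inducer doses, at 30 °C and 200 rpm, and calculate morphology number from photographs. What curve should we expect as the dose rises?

Here the blend is of two shape properties, where the psychologist's was of two periods, so a narrower time window will not help. Morphology number approximates (solidity/aspect ratio)^1.5. Rescue lowers aspect ratio, but in this fungus normal surface hyphae can reappear unevenly, lowering solidity too. A pellet with aspect ratio 1.40 and solidity 0.91 scores 0.52, and so does a rounder one with 1.20 and 0.78.

The curve may thus be flat despite real recovery. Graph the components individually, and order the doses by their distance from the matched parent in diameter, aspect ratio and pelleted percentage. Where solidity drops, use the images to distinguish healthy outgrowth from damage or faulty outlining before marking that dose down.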